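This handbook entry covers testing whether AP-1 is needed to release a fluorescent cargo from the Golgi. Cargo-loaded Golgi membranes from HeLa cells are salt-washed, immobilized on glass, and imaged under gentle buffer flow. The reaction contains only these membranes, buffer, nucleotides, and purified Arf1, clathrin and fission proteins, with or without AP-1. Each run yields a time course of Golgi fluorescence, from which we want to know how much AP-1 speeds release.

In living cells, microtubule-dependent tubules can drain the Golgi and conceal AP-1 loss. This reaction contains no microtubules or added tubulin, so use the ordinary decay comparison without a nocodazole arm.

1. Subtract background and correct against a buffer-only chamber, because bleaching and membrane loss also lower the signal.
2. Fit F(t) = A·exp(−t/τ) + C to obtain the release time constant. Report the fraction retained for flat traces, which have no meaningful τ.
3. Calculate τ(without AP-1)/τ(with AP-1) across independent preparations, because membranes vary. Read this directly as AP-1's effect in the reaction.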